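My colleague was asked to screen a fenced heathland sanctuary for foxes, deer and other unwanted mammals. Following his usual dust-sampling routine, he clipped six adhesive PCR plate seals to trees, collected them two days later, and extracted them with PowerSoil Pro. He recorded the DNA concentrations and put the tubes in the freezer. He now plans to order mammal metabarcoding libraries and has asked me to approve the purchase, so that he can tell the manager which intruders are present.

The purchase should wait until he has amplified a few extracts and run the products on a gel. Plate seals seem ideal because dust clings to them, but he should expect several non-specific bands. The problem persists across kits and primer pairs, and adjusting lysis, skipping swabbing or cleaning out inhibitors is unlikely to help. What such extracts would yield on sequencing is unknown. His concentration readings offer no reassurance, because total DNA is a poor guide to species richness.

If the gel is messy, the money is better spent resampling with dry sterile cotton gauze and DNeasy Blood & Tissue. He needs both. Keeping his bead-beating soil kit could forfeit half the taxa or more, and moving to paraffin gauze could cost about as much. I would ask him to repeat the work this way.

1. Attach pieces of cotton about 7.5 cm on a side to decontaminated steel rings, and tie them to branches where drifting and falling particles can reach them. Six is too few, so use upwards of twelve at each site.
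2. Bring them in after two days and keep them at −20°C.
3. Put each entire piece through the DNeasy extraction, with a one-hour lysis and no bead beating. Make two 50 µL elutions, letting the first stand for five minutes before spinning.
4. Amplify with mammal primers plus a human blocker, and separately with general vertebrate primers, since each finds taxa the other overlooks. Try 40 cycles, refine conditions until the bands are clean and correctly sized, and combine three replicate reactions.
5. After sequencing, list domestic animals apart from wildlife. Examine wild taxa per collector, and expand the sampling if the accumulation curve has not levelled off.

Experience with this workflow covers few conditions, so a heathland pilot with adjacent collectors of equal area and randomly assigned kits would be sensible. His report must also tell the manager that finding no fox DNA does not show that the sanctuary is free of foxes.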